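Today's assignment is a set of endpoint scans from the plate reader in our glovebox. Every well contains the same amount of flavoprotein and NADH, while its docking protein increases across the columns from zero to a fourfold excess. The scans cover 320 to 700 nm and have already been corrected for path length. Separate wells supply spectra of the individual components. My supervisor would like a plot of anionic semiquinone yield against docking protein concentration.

What changes across this plate? The bound fraction does, and bound semiquinone may absorb less than free semiquinone. Unmixing with the reference wells handles NADH consumption and hydroquinone formation, but it would read that dimming as missing radical. My curve could stay level while the true yield climbs. With a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹ and a 0.5 cm path, ΔA/(Δε × path) says that losing 0.015 absorbance hides 5 μM.

The precedent is a single protein pair, so I need my own control row. I'll titrate flavoprotein with dithionite to its 377 nm maximum, dispense it into each docking protein concentration with no extra reductant, and subtract the dilution-corrected component spectra. Any deficit suggests an optical effect, provided the partner stays unreduced and electron paramagnetic resonance (EPR) shows no radical loss.

For the plot itself, I'll scale up the reactions, including the zero-partner condition, and freeze them at the same endpoint. I'll convert EPR double integrals to concentrations using known spin standards at identical, nonsaturating settings, and check resting protein for background.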